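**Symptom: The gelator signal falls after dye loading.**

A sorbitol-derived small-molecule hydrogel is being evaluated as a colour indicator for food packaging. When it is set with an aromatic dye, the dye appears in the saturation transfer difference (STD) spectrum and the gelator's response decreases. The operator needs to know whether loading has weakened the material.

This network assembles from molecules that exchange with solution, so its binding capacity can change. Even a large, exchanging dye may join and reinforce it. Lower STD alone cannot diagnose weakening.

**Action:** Measure dissolved gelator in equally concentrated dyed and undyed gels, using fully relaxed proton NMR and a coaxial standard. Examine wet samples by carbon-13 cross-polarisation magic angle spinning. Broad dye peaks with less dissolved gelator suggest incorporation and possible stiffening, while increased dissolved gelator suggests softening. Evidence from other gelators may not transfer, so verify by rheology before rejecting the dye.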